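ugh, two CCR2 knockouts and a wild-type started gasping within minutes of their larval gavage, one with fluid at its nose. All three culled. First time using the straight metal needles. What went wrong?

Sorry, that's a rotten day. The dose almost certainly entered their airways. Minutes is too fast for larval infection, and the wild-type points away from genotype. The likely routes, in order, are these:

1. The needle entered the trachea, which is easy when an unfamiliar shape changes your angle. Scruff so the head and body align, follow the roof of the mouth and let the mouse swallow the tip. Withdraw at any resistance.
2. The dose refluxed because delivery was shallow, fast or too large. Mark the distance from mouth to last rib on the needle, and give 100 to 200 µl slowly.
3. The oesophagus was perforated. Check for a smooth ball tip, usually 20 to 22 gauge for adults, and never push.

Necropsy them today if you can. Tracheal froth and wet lungs, especially with larvae in lung teased into saline, indicate one of the first two. An oesophageal tear or free chest fluid indicates the third.

Check the others now, again in a few hours and daily for three days for laboured breathing, neck swelling, hunching or weight loss. Tell the vet and record the incident. Separately, if this is H. polygyrus, watch any unvaccinated CCR2 knockouts for pallor and faecal blood on days 6 to 10, as they can develop fatal gut bleeding when the worms emerge.

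Next time, return to your old needles or use flexible plastic tubes. If you must use these, practise with dye on fresh cadavers, then have someone experienced watch your first doses.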